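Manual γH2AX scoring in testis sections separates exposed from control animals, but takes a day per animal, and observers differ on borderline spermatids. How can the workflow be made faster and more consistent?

Automate the measurement and leave people to choose tubules and check outlines. A fixed rule settles borderline cells consistently, and your manually scored slides provide a validation set.

- Standardise the input. Use identical staining and imaging settings, with a reference section and both groups in every batch.
- Score one stage window, identified with fluorescent PNA. Elongating spermatids normally express γH2AX, so round spermatids give a cleaner readout.
- Segment nuclei on DAPI with StarDist in QuPath, or use CellProfiler if you already know it. Identify cell types without looking at γH2AX. In mice, the antibody may cross-react with the adjoining acrosome and inflate scores, though this is unconfirmed and doesn't show up everywhere. Check single confocal planes in controls, and exclude a slightly dilated PNA mask only if γH2AX follows the acrosome.
- Record foci per nucleus, or background-corrected intensity for diffuse staining. If you need percent positive, fix a cutoff beforehand, such as the 95th percentile of stage-matched controls.
- Count fewer cells. About 200 across ten tubules is a reasonable start, and subsampling your existing data will show where each animal's estimate stabilises.

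Tune on a few animals, lock the settings, then test on others against two blinded observers. Check that the groups still separate and that errors are similar in both. Expect hands-on analysis to fall to around an hour per animal.

If crowded nuclei defeat segmentation, measure the γH2AX-positive fraction of DAPI area within the outlined spermatid layer. Meanwhile, a shared gallery of agreed borderline cells will improve manual agreement straight away.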